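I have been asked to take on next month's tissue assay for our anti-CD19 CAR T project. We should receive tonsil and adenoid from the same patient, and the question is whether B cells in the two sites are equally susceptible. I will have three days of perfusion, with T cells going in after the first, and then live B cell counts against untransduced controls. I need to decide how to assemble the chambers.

Most people would reach for collagen sponges, but both tissues shed immune cells and lose viability in them. I would be losing B cells that I need as targets. Agarose preserves more, so I'll set the pieces in a 0.5% gel before starting flow.

Should I unwrap them for dosing? No, because CAR T cells enter embedded tonsil in small numbers and still cut its live B cell count in about two days. I'll check entry into both tissues in sections, and keep every piece, controls included, embedded through harvest.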